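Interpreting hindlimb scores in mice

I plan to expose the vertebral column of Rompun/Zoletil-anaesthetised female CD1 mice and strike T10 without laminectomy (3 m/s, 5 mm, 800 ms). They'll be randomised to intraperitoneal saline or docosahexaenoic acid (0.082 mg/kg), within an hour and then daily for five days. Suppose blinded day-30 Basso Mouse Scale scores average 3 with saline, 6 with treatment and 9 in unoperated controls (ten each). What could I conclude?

A score of 3 means paw placement or dorsal stepping without plantar stepping, whereas 6 means frequent or consistent plantar stepping with some coordination. If that substantial difference were wrongly credited to treatment, the fault would have to lie somewhere that normal scores in unoperated mice cannot reveal.

One candidate is the procedure itself, since those controls escape anaesthesia, muscle dissection and injections. These can cause transient weakness and inflammation, but to mislead here they would have to cost several scale points a month later. Mice with exposed but unstruck spines should walk essentially normally within days. Both injured groups also share these procedures. A sham group would help with subtle reflex or tissue measurements, but its absence does not undermine this result.

The other candidate is the impact. Intact bone transmits force variably, depending on alignment and fracture, so identical settings can produce unequal lesions. If the treated group received milder injuries, apparent recovery would follow with every control looking fine. However, about half that group would need to gain six points from near misses, with none in the saline group, or an equivalent imbalance would be needed. With randomisation and a rough standard deviation of 1.5 to 2, the standard error of the difference is about 0.7 to 0.9, making a chance three-point gap unlikely. Individual day-one scores would reveal obvious near misses, although they already follow the first dose.

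The supported conclusion, provided the individual scores show ordinary scatter, is that the impact causes a lasting locomotor deficit and that early docosahexaenoic acid treatment substantially but incompletely improves day-30 function in female CD1 mice. The scale is ordinal, so this should be described as regained plantar stepping with some coordination, rather than 50% recovery. The scores alone do not distinguish tissue sparing from plasticity or regeneration, or establish efficacy with delayed treatment.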